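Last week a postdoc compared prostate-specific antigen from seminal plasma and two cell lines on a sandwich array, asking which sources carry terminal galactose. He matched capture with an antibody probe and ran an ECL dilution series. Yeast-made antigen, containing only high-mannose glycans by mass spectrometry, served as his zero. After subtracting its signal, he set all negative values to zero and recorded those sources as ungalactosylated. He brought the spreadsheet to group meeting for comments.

The values he erased deserve attention, because they mean his supposed blank bound more lectin than his samples. High-mannose yeast glycoprotein can attract ECL, GSL-1 and EEL despite lacking detectable galactose. For ECL and GSL-1, that binding can surpass the signal from a galactosylated form, so subtraction can wipe out true positives. Not every laboratory finds this, and he should check by plotting the raw yeast readings beside buffer-only spots.

A sound baseline comes from each source's own antigen treated with β1-4-galactosidase. He should run mock digests in parallel, confirm removal independently, recheck capture and stay within the rising portion of his dilution curves. The threshold is the mean of replicate digested wells plus three standard deviations, although digested wells remaining well above buffer need explaining first. A source is positive when it exceeds that threshold and digestion reduces its signal.

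He should also add microvirin to every sample. Wherever it reveals high-mannose glycans, ECL alone is ambiguous, and the galactose assignment must rest on the enzyme result or mass spectrometry.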